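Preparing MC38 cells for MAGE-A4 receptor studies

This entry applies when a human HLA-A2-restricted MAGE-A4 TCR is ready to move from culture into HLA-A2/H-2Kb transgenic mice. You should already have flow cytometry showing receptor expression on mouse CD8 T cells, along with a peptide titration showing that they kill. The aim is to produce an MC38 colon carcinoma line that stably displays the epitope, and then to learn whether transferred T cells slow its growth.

A hastily built target can make a working receptor look dead. Chimeric single-chain trimers that combine mouse β2m with Y84A or a disulfide trap may elicit no response, even though the peptide is physically attached.

1. **Choose human β2m, keep Y84 and introduce H74L (mature numbering).** This choice matters most. It is the best-supported starting point, although the evidence covers little ground and does not identify the responsible change. Treat MAGE-A4 as needing its own validation.
2. **Assemble the fusion.** The order is human β2m leader, epitope, 15-residue glycine-serine linker without cysteine, mature human β2m, 20-residue glycine-serine linker and membrane-anchored heavy chain. Use HLA-A2 α1 and α2 for presentation and H-2Kb α3 for mouse CD8 binding.
3. **Make an irrelevant-epitope counterpart.** It reveals responses unrelated to MAGE-A4.
4. **Qualify the T cells on pulsed MC38 expressing untethered heavy chain.** Pretreat the targets with IFN-γ if HLA is low. Success here points any later failure toward the construct.
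5. **Stain for human β2m.** This establishes surface expression, which does not by itself establish recognition.
6. **Run small killing and cytokine assays on both trimer lines.** Read undiluted supernatant too, because an untested construct may yield little or nothing above background.
7. **Troubleshoot one variable at a time.** If there is no recognition, test β2m species separately from groove substitutions and keep the version that gives an epitope-specific response.
8. **Add a TCR that scarcely binds.** Unnaturally dense antigen can activate weak receptors, to a degree that differs among tumor lines.
9. **Check growth against parental MC38 in the transgenic strain.** Cells bearing human β2m can grow normally without preconditioning, but spontaneous rejection would confound a treatment effect.

Report the outcome as recognition of a tethered epitope. Natural MAGE-A4 processing requires a separate assay.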